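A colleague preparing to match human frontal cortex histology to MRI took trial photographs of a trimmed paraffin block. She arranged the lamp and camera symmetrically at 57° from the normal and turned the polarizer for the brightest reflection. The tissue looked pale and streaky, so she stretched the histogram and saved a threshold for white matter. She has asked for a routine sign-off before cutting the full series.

Enhancing the picture afterward is the natural first move, but it amplifies knife streaks too. Her exact Brewster alignment selects the surface at the expense of tissue contrast. She should leave camera and polarizer alone, shift the lamp upward a few degrees, and re-aim it. Among several offsets, she should take the clearest that reveals essentially no underlying tissue. Chasing away every streak would bring that tissue back. Her threshold needs redoing, because gray/white brightness may invert. As the evidence is only qualitative, a matching stained section should confirm her choice.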